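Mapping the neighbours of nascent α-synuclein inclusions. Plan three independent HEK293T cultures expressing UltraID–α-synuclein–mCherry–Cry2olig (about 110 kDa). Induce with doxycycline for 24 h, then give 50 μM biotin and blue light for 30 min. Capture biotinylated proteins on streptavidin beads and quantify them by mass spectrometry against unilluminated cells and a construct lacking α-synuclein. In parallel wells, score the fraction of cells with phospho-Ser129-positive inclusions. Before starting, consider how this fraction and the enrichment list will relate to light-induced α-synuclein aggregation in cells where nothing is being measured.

The measurements should give a fair picture of early light-induced aggregation of this fusion. The scored fraction will estimate how many cells have formed phosphorylated inclusions by 30 minutes, and the list will describe proteins that came near the fusion as it assembled.

The way the measurement could alter the process is through biotinylation itself. UltraID labels lysines, including those on its own fusion, and α-synuclein has 15 of them. Each modification removes a positive charge, which could affect membrane binding or fibril growth. To change the main result, however, labelling would have to prevent or create the inclusions. Here assembly is driven by Cry2olig, which clusters within seconds to minutes of illumination, while the added biotin is incorporated over the half hour. Clustering therefore does not depend on the slow, charge-sensitive nucleation of α-synuclein. The dark cells also receive the same biotin, so any effect of labelling alone appears in that control. Subtle changes in individual contacts are possible, but a large change in inclusion formation is unlikely.

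The remaining steps cannot feed back on aggregation. Phospho-Ser129 staining follows fixation, and streptavidin capture follows lysis, when the covalent labels are already in place. Giving the imaging wells the same biotin and light makes the two readouts directly comparable.

For each culture, report phospho-Ser129-positive inclusions as a fraction of mCherry-positive cells. This may be lower than the fraction with visible clusters, because phosphorylation can lag behind assembly. Rank proteins by enrichment over both the dark sample and the illuminated construct lacking α-synuclein. Those passing both comparisons are candidate neighbours of nascent inclusions, within roughly 10 nm of the enzyme at some point during the pulse.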